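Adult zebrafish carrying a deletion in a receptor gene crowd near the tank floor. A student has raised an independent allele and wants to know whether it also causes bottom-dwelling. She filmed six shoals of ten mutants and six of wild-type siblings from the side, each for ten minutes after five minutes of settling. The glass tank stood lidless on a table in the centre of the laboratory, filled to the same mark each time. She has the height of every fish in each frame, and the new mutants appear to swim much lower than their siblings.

**1. Start by checking what surrounded the tank. Can these recordings answer her question?**

Yes. Surroundings become a concern when fish are filmed inside a covered chamber that blocks their view. A mutant that overreacts to exposure may swim at normal depths there, so even severe bottom-dwelling can disappear. Wild types may behave alike inside and outside, and so give no warning. Her tank, however, was transparent, uncovered and in the middle of the room. There was no shelter to hide the behaviour she is asking about, and she can go ahead with the ordinary comparison of genotypes.

**2. How should she turn the heights into a result?**

She should divide the water column into equal thirds and calculate the proportion of fish in each third in every frame. Averaging over the ten minutes gives one top, one middle and one bottom value per shoal. Fish swimming together influence one another, so her sample size is six per genotype.

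She then calculates D = mutant mean − wild-type mean for the bottom third. Its standard error is √(s₁²/6 + s₂²/6), where s₁ and s₂ are the standard deviations among shoals of each genotype. She should give D with a 95% Welch confidence interval, plot the individual shoals, and report the other two zones alongside it.

**3. What may she conclude if D is large and its interval lies well above zero?**

She may conclude that the second allele also produces bottom-dwelling in a tank open to the room. Agreement between independent alleles is good evidence that the receptor gene is responsible. Her report should describe the tank's position and lighting, since the claim applies to those conditions, but it needs no further depth recordings. Before interpreting the behaviour as anxiety-like, she should run the usual swimming endurance test, because weak fish may also stay low.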